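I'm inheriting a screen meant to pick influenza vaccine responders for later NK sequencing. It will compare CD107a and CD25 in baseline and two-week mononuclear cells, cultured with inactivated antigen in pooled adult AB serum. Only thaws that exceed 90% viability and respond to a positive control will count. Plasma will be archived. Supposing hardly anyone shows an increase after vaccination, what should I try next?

Freezing damage is the usual suspect, but our acceptance criteria would exclude badly damaged samples.

The screen selects on a difference, though, and both terms of that difference contain the same outside contribution. If that contribution is what mainly moves the markers, subtraction leaves little except noise, and repeating the screen won't help.

Here the serum donors' anti-influenza IgG can support CD107a and CD25 at either visit. I could discard real responders, including those with better T cell help, because CD25 tracks IgG and type I interferon with no detectable IL-2 dependence.

Other groups don't all agree, so my next move would be to test this. I'd pass part of the lot over protein G and run it beside the intact portion, looking for both markers to drop. I can't assume that this will uncover a vaccine effect on either. I'd select cellular responders by their gain in IFN-γ, within cytomegalovirus groups. I'd look for antibody responders separately for each vaccine type, comparing CD107a with paired plasmas on the same baseline cells and establishing the direction before setting a cutoff.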